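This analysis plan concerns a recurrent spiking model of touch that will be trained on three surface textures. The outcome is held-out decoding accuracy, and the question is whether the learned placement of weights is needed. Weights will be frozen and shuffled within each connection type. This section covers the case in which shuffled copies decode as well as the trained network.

Shuffling misleads when a collapse in accuracy is taken as proof that a gain required learned connectivity. That claim calls for a never-trained network matched to the final excitation/inhibition balance. In the case covered here, accuracy survives, which directly demonstrates that the task can be done without the learned placement. No additional control is needed.

We will present identical textures to the trained and shuffled networks, fit a new readout to each, and summarize held-out accuracy across several seeds. With performance preserved, we will conclude that the learned arrangement is unnecessary for this task.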